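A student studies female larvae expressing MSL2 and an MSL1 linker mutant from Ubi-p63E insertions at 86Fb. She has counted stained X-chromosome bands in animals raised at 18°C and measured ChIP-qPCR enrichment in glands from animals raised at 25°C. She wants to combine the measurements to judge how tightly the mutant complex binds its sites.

Both signals arise from site occupancy. In a simple binding model, occupancy is C/(C + K), where C is the free complex concentration and K is its dissociation constant. Doubling C therefore cancels a doubling of K, so extra protein can hide weak binding.

Pooling the assays assumes that genotype fixes C. However, steady-state abundance equals the synthesis rate divided by the removal rate constant, and cooling need not slow these equally. For Ubi-driven MSL1 and MSL2 at this site, the balance can favor more protein at 18°C, contrary to GAL4/UAS experience. Support is limited to one genotype, with cause and magnitude unresolved.

She must therefore measure the change by blotting female glands for both proteins, using twofold dilutions to establish linearity. Dividing band signal S by loading control L cancels sample amount, giving

R = (S/L at 18°C) / (S/L at 25°C).

Equal abundance implies log R = 0, so a confidence interval above zero across independent rearings supports an increase. Because R measures total protein, it cannot simply correct C. She should confirm binding with both assays at one temperature, using copy-matched controls.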